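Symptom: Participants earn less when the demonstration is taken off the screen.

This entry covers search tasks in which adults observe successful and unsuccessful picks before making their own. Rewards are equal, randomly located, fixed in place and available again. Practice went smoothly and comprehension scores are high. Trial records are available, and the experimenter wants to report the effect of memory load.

Possible cause: Concealment can push a minority into duplicating the entire demonstration, even after good instruction. Their errors inflate the average just as forgetting would, although they have retained every location.

Checks:

1. Tally omitted hits (M) and repeated misses (F) per person, and plot them. Look for a cluster with high F and low M.
2. Mark exact copies, ignoring all-hit demonstrations. Mark complete avoidance too, ignoring no-hit demonstrations.
3. Assign a person to either strategy if it covers at least half their eligible trials. Vary that threshold, and compare prevalence across conditions.
4. Inspect perfect demonstrations. Copiers make no errors there, whereas people who forget hits still omit some.

Remedy: Compute expected rewards lost as (1−p)M + pF, where p is the chance that an undemonstrated location pays. Present the condition difference for the full sample and again without habitual copiers. Substantial shrinkage implicates that subgroup, but the split is descriptive because concealment affects membership. Evidence on how common copying is remains thin, so measure it in your own sample.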